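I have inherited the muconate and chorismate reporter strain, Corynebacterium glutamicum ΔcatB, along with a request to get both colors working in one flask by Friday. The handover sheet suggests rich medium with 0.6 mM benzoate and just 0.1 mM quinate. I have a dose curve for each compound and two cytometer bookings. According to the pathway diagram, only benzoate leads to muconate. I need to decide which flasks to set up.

Above all, I must run benzoate plus quinate beside benzoate alone, with quinate-only and unfed flasks as their baselines. The old curves cannot tell me what happens in a mixture. Quinate leaves the muconate reporter dark by itself, but it amplifies the benzoate response in this background, and our small dose is enough. I expect the mixed flask to be brightest.

With three starter cultures, that makes twelve flasks. For each starter, I will take mean per-cell fluorescence and work out E = (F_mixed − F_quinate)/(F_benzoate − F_unfed). Independence would put my values around 1. I should check that 0.6 mM sits below the sensor's plateau, or I could miss the increase. I will log growth too.

If we need separate readouts, I will request a qsuB deletion. QsuB sends quinate carbon to protocatechuate, and although that cannot become muconate here, the enhancement depends on the enzyme. The mutant would need the same flasks and fresh curves for both colors.

I will not write "more muconate" on Friday unless I have HPLC data to support it.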